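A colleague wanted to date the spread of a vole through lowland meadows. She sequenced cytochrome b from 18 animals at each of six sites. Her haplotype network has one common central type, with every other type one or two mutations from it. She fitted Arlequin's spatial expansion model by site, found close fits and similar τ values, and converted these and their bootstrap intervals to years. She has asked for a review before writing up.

The analysis is appropriate. A passing fit deserves suspicion when pairwise differences form two nonzero peaks, or when sites split into low and high τ groups. The model has room for only one expansion peak, so it can date the dominant one and silently omit the other. That would call for simulating successive expansions before interpreting τ.

Her network settles the matter. With every haplotype within two mutations of the center, no two voles differ by more than four, whether they come from one meadow or different ones. There are no deeply separated lineages to make a second, older peak, even in the pooled sample. The close fits and agreement among sites point the same way.

She should keep her estimates and intervals, using years = τ × g/(2μL), where g is years per generation, μ is the per-site rate per generation, and L is sequence length. The write-up should show the fitted curves and give dates across sites and credible mutation rates. It can go ahead without further modeling.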